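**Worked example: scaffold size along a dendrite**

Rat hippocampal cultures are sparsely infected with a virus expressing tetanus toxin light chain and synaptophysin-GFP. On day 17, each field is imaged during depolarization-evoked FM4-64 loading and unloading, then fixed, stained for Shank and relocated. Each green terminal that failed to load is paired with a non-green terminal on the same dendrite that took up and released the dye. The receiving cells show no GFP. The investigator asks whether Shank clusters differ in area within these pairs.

Neighboring terminals make unreliable controls when absence of GFP is the only evidence that they work. Tetanus toxin can cleave VAMP2 at levels that leave the reporter undetectable, placing silent terminals in the control group and diluting the difference. Such experiments call for reporter-positive controls in sister cultures given a reporter-only virus.

Here, however, every control terminal took up and released FM dye. Its ability to recycle vesicles was observed directly, so the ordinary paired comparison is appropriate.

Outline the Shank clusters with the GFP and dye channels hidden. For each pair, subtract the area at the recycling terminal from the area at the silenced terminal. Average these differences within each coverslip, then estimate the overall difference and its confidence interval, accounting for culture preparation. No dilution correction or additional control culture is needed.

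Pairing also gives both synapses the same postsynaptic cell and surrounding network. Read the estimate as usual: a narrow interval around zero argues against a large local effect on Shank area under these conditions.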